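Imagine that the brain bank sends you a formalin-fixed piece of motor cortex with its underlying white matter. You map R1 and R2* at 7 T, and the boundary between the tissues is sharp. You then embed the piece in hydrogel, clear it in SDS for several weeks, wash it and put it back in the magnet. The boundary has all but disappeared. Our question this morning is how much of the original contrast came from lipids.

Most people would assign the whole loss to lipids, and they would probably overestimate. Clearing also swells the block, to as much as three times its volume, diluting everything that remains. Washing in PBS does not restore its size, so the same buffer does not give you the same water content. You need an additional scan at the original volume.

Here is the full sequence. First, scan the baseline in PBS. At this and every later session, include a vial of the medium and measure grey and white matter volumes. Second, embed, clear, wash out the SDS and rescan in PBS. Embedding alone changes the rates little.

Third, and this matters most, equilibrate the block in 47.5% 2,2′-thiodiethanol, or TDE, until its volume and rates stop changing. Confirm that both tissues are back near their baseline volumes, and scan before any staining. You may see part of the contrast return, plausibly from differences in protein and water content.

Fourth, for each rate, calculate C = R(white) − R(grey). The fraction lost is 1 − C(after)/C(baseline). Report the PBS answer, which matches buffer, and the TDE answer, which matches volume.

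You can add an unvalidated check. Subtract the medium's rate from each tissue's rate, multiply by that tissue's volume relative to baseline, and recalculate C. On this model, tripling the volume disguises a 30% residual as 10%. If the corrected PBS and TDE contrasts agree, dilution is supported. Otherwise, suspect solvent effects or the model.

Neither answer is a pure lipid fraction. TDE alters relaxation and has its own proton signal, so examine the vial and the echo decays. Check adjacent tissue for iron loss, which especially affects R2*, and for leftover lipid, since white matter clears slowest.

Finally, evidence for the recovery is slight and does not separate shrinkage from solvent effects. Measure it yourself for each rate, particularly with young animals or other clearing chemistries.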